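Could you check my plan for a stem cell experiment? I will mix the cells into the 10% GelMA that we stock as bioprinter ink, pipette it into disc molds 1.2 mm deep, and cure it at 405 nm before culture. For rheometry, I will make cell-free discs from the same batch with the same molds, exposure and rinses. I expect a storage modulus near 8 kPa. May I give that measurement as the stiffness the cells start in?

A gel's modulus depends on how it was made as well as on its recipe, so a test sample must share the construct's fabrication. GelMA printed into a gelatin microparticle bath, for instance, can be more than ten times softer than its castings, and a cast value would badly overstate it.

Your cells will live in discs cast and cured just like your test samples, so the cast modulus describes their starting surroundings. Adding stem cells changes initial stiffness little, which makes the cell-free discs reasonable stand-ins.

Make both sets together, and keep the rinses and medium the same. Take 8 mm punches from the test discs and measure the storage modulus between sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s. Repeat this for each independent batch and calculate the mean and spread.

Stiffness may change during culture, so label the result as an initial value. Go ahead and report the measured cast modulus, without any correction, as the stiffness in which your cells start.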